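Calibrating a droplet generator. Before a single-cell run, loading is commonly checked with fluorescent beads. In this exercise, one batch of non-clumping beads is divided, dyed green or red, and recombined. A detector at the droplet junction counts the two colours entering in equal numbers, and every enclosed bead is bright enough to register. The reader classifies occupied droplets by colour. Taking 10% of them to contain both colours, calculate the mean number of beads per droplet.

Two-colour overlap can mislead when objects must pass a further step after delivery before they are seen. Replicating reporters, for instance, may arrive in equal numbers yet establish unequally, and their shares must then be estimated from separate colour counts. These beads face no such step. They enter in equal numbers and each one registers, so the ordinary equal-share calculation is correct.

With random loading at a mean of λ beads per droplet, each colour is present with probability q = 1 − exp(−λ/2). The proportion of occupied droplets containing both is f = q/(2 − q), which rearranges to λ = 4 artanh(f).

For f = 0.10, the loading is about 0.40 beads per droplet. Dividing by the occupied fraction, 1 − exp(−λ), gives about 1.2 beads per occupied droplet. Remember that the denominator of f excludes empty droplets.

Estimate the uncertainty from independent runs, and keep the suspension mixed so that the loading rate stays steady. The value can then be used directly to set the dilution.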